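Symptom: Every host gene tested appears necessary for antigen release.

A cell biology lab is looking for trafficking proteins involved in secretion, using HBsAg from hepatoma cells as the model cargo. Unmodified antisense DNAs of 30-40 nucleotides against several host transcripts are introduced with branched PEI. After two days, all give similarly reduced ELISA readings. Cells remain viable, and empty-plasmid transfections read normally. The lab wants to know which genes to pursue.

Likely cause: The delivery complex may be producing the hits. When bound to short DNA, branched PEI can lower extracellular HBsAg by around half with no gene targeting or toxicity. Plasmid transfections, carrier alone and uncomplexed oligos give false reassurance because they lack this effect.

Remedy:

1. Replace the plasmid baseline with PEI complexes of DNA that targets no transcript. Match each test oligo's length, backbone, strandedness, amount and mass ratio to PEI.
2. Titrate both in parallel. Dilution alone may leave the background intact.
3. Score each gene as 1 − (test HBsAg/matched baseline HBsAg). Retain both values relative to untreated cells, since the score presumes multiplicative effects.
4. Retest with a non-PEI reagent, checking entry with a fluorescent oligo.
5. Pursue genes whose transcript and antigen readings both fall below the matched baseline with either reagent.

Limits: The evidence is narrow, and interference with particle assembly or release remains an unproven explanation. Run the same control before assuming that another cell line or secreted cargo is either affected or spared.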